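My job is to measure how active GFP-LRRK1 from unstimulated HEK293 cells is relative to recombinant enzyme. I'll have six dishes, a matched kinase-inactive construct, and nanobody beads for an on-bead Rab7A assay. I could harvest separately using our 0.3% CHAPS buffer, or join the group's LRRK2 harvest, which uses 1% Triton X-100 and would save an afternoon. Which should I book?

A contaminating kinase on the beads is the obvious worry, but the inactive construct will show me that background.

What it can't show is whether the enzyme survives isolation in working order. A protein can lose function on its way out of a cell and still give a full-sized band. Since only my cell-derived sample goes through this lysis, I'd mistake any such loss for a real gap between cellular and recombinant LRRK1.

This kinase does have that weakness. It pulls down well from 1% Triton but with low activity, perhaps because a multimer is disrupted, while 0.3% CHAPS or 1% digitonin preserves more. So I'll book my own harvest in CHAPS and use Triton-free washes: two at 500 mM NaCl, one at 150 mM and one in kinase buffer. Any dishes meant only for cellular phospho-Rab7A blots can join the group's harvest, where Triton will extract roughly double the Rab7A.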